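When an endonuclease-dead LINE-1 ORF2p copies a polyadenylated RNA between two Cas9 nicks, reporter expression does not show whether the junctions are correct. Two primer binding sites (PBSs) flank the payload: PBS1 for first-strand synthesis and PBS2 for the second strand. At AAVS1 in HEK293T cells, with prime-editing lengths of 13 nt for PBS1 and 17 nt for PBS2, expect indels in about half of PBS1 junction reads, while the PBS2 junction is nearly clean. This holds in cells already sorted for payload expression, so judging a design by its reporter, or by the PBS2 junction alone, misses the problem.

Common faulty alleles carry the template segment between PBS1 and the poly(A) tail, often with extra As or a duplicated PBS1. One possible explanation is that ORF2p, which favors poly(A) and tolerates mismatched primers, sometimes starts copying on the tail. Deletions of 40–80 bp also occur, for unknown reasons. This junction could also be the worse one because of its shorter PBS, its sequence or repair at that nick.

Start with both PBSs at 30 nt. At AAVS1, lengthening them together gives about four clean PBS1 reads in five, at a similar insertion rate, of the order of 1% of cells. Going to 50 nt lowers that rate. Whether lengthening PBS1 alone is enough is not established.

Whatever the locus, sequence each junction separately in independently edited pools, even after sorting, and score the indel-free fraction. Keep gel cuts and analysis windows wide enough to retain insertions and deletions. Compare the commonest faulty alleles with the whole RNA template, counting insertions and deletions separately. Recheck both junctions after any redesign: payload deletions beside PBS2 sometimes appear with 30 nt PBSs, though the evidence for this is slight. Clean junctions do not prove that the payload is intact, so check it with long reads spanning the insertion.

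Accuracy differs between loci. With 30 nt PBSs, junctions at HEK3 and IDS are nearly all clean. PRNP still has errors at PBS1, mostly unexplained deletions of a genomic T tract. These expectations apply to a 1.1 kb cassette in sorted HEK293T cells stably expressing Cas9 H840A. How much length matters beyond AAVS1, in other cell types or with all-RNA delivery is not established, so check the junctions there too.

If errors persist at 30 nt, different guides are the first thing to try, though they are not a proven fix. Keep a design when both junctions are clean enough for your purpose and the insertion rate is adequate.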